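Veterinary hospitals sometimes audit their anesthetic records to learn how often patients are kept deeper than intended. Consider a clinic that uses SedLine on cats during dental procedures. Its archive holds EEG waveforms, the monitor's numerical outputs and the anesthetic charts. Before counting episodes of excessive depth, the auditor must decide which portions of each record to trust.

Judge each portion from its waveform, suppression ratio and muscle activity together. Retain flagged, nearly flat stretches with little muscle activity and acceptable impedance, since discarding them could undercount deep episodes. In dogs, SedLine sometimes reports heavy suppression as artifact without movement, although low artifact never excludes it. For unknown reasons, artifact at greatest suppression can average well above waking values with sevoflurane and below them with isoflurane or propofol. This limited evidence may not apply to cats or dentistry, so check whether flags clear when continuous EEG returns with the electrodes untouched.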